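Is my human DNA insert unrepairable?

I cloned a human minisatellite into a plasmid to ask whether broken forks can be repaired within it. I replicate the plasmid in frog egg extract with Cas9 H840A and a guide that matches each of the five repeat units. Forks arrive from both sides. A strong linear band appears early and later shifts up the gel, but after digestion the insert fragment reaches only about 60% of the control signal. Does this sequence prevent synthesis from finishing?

**Best answer:** You cannot blame the sequence yet. Your guide creates five tandem Cas9 targets, an arrangement that can itself suppress completion, possibly because Cas9 stays bound. The upward shift does not settle anything, since broken DNA can form large products without finishing synthesis.

Choose a guide with exactly one target, perhaps at the insert's edge, and none in your loading control. Add the complex for the final ten minutes of licensing, alongside a nuclease-dead reaction.

Collapse will drop, so correct for it. From early undigested linear (L) and circular (C) monomers, calculate f = 2L/(L + C). At two hours, purify with phenol–chloroform, as columns lose large products. Digest, then normalize the insert to another fragment and to the nuclease-dead reaction. Repair means exceeding 1 − f/2, allowing for replication efficiency. If f is 0.2, you must beat 0.90, so budget about six replicates.

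The evidence for single targets is noisy. If yours stays at baseline, run a positive control with gel-purified, Nb.BsmI-nicked circles whose nicks are protected from ligation by flanking Tet repressor.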